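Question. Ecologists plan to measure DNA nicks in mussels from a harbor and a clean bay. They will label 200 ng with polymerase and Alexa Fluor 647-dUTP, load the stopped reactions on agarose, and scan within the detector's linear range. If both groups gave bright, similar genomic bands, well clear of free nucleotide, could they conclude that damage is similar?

Model answer. Saturation could make unequal bands look alike, but the scan is within the linear range.

The remaining weakness is that mobility alone vouches for each band's contents, so unresolved species would be added to the expected one. Blots of the cell-death protein gasdermin D overstate activation in this way when a second fragment is measured with the pore-forming one.

Fluorescent impurities in CF680R-dUTP and some Atto680-dUTP batches comigrate with genomic DNA. This dye may or may not behave similarly. If it does, shared background would inflate incorporation and could obscure harbor damage.

The conclusion must therefore wait for no-DNA and no-polymerase controls containing the full dye amount. Unless their genomic-position signal is negligible beside the faintest sample, the ecologists should treat their readings as upper bounds and repeat the assay, passing all reactions through P30 gel-filtration spin columns before loading and checking that the purified controls are nearly blank.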